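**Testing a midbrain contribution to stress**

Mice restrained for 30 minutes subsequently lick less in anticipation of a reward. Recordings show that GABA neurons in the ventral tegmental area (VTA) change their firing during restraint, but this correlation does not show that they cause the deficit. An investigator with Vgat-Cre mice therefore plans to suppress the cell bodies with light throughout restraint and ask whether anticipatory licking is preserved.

The decisive choice is the opsin, and here it should be eNpHR3.0. Under continuous 532 or 561 nm light at about 10 mW, it can suppress these neurons for half an hour. Although eArch3.0 is attractive for its large photocurrents, its effect can fade within a minute, for reasons that remain unknown. Most of the stress would then proceed with little inhibition, and the neurons could wrongly be judged irrelevant.

This preference rests on limited evidence, and laboratories disagree, so verify it with an optrode. Brief pulses demonstrate responsiveness alone. To demonstrate persistence, illuminate for the whole restraint period and compute 100 × light-on firing / light-off firing, using unlit restraint as the reference. Divide the first minute into bins of seconds and the remainder into minutes. Each bin should fall below 100% in Bonferroni-corrected one-sample tests, with similar suppression early and late.

Fluorophore-only animals given identical light control for heating. Because licking is tested afterward, continue recording beyond light offset, when chloride loading may contribute to rebound.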